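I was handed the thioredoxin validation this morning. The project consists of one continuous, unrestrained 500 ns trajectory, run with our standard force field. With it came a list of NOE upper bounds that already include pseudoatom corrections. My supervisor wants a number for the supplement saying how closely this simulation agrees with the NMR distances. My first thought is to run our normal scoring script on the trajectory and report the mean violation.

Would scoring a run by itself mislead me? It does when replicates explore different conformations and satisfy the bounds only together, in which case they need pooling first. I have just one trajectory, so it already is my whole ensemble, and the normal script will do.

My window far exceeds the tumbling time, so I'll take R = ⟨r^−6⟩^(−1/6) across frames and average max(0, R − bound) across every restraint. I'll look over the biggest violations for assignment errors, then report the number as the fit of this particular simulation.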